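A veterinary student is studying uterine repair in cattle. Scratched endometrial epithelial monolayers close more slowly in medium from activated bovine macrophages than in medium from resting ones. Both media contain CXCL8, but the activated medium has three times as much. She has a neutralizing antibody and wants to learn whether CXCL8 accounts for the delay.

**Why might a saturating dose mislead her?**
If the cells need some CXCL8, removing it all leaves them slow, even if the surplus caused the delay.

**What should she do instead?**
She should aim to remove only the surplus, testing twofold antibody steps in scratches with both media and matched isotypes. She wants the lowest dose that restores closure to the resting-medium isotype level without slowing resting-medium wells.

**How can she check that these cells need CXCL8?**
That need is unproven, so she should see whether blockade slows resting-medium wells and recombinant CXCL8 restores them.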